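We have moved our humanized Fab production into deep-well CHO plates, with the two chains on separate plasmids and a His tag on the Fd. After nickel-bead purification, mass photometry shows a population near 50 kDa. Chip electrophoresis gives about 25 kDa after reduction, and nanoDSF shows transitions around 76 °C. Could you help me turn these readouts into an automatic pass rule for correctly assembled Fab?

Make non-reduced intact LC-MS a condition of passing. Certain humanized Fd chains are exported as stable, disulfide-bonded homodimers even when light chain is supplied. These would carry your tag, weigh about 50 kDa, reduce to 25 kDa and unfold much as Fab does, so no threshold on your current readouts excludes them. For each clone, sum the chain masses for Fd–light, Fd–Fd and light–light, deduct 2 Da for each disulfide and account for modifications. Pass wells showing only Fd–light, and hold the others for further work.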